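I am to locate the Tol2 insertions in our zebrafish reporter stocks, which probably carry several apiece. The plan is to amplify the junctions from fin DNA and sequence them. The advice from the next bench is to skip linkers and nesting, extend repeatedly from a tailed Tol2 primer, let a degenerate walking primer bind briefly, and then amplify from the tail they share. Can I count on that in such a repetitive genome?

I could for maize Ac, where it yields discrete, real junctions and walker-to-walker products do not take over despite the repeats. For zebrafish that isn't established. Still, two control tubes and a few reads cost less than building in ligation, so I'll begin this way.

My outward Tol2 primer must anneal at 72°C and have a 19-base 5' tail. Each walker gets that tail, ten degenerate positions and a terminal six-base palindrome. I'll test several individually at 0.4 µM, with 0.2 µM Tol2 primer and 35 ng DNA. Twenty cycles annealing at 72°C come first, then two at 60°C. A 25-fold dilution goes into 26 cycles with 0.4 µM tail primer, annealing and extending at 72°C.

I'll also take both single-primer reactions through reamplification, ignoring faint smears. Should the walker make bands alone, I'll try just one 60°C cycle. Should the Tol2 primer, I'll clone and sequence them before changing it. If bands need both primers, and a few clones read through the remaining Tol2 end into fish DNA, I'll adopt the protocol for our stocks.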